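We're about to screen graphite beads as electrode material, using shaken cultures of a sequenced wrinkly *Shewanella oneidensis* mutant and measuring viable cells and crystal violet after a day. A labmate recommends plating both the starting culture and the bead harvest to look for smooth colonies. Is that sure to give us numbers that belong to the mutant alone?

No. Plating reveals mixing, but it neither prevents it nor corrects crystal violet, which stains everything attached. Do it anyway. Shaken cultures of wrinkly *Pseudomonas fluorescens wspF* can yield about a third smooth colonies in bead assays, going by bench observations of one clone. Your species lies outside that evidence, so consider its purity unknown until plated.

Count both colony types in the dispersed inoculum and the harvest, and report wrinkly and total colony-forming units separately. Label staining as whole-population biomass, and rank the graphites by wrinkly counts per bead.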